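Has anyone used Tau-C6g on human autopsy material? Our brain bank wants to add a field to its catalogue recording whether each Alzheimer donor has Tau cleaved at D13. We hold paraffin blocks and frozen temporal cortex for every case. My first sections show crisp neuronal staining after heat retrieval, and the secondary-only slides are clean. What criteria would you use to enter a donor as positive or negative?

Run the frozen cortex on a denaturing western blot next to a known cleaved standard before classifying anyone. For that standard, give roughly 200 ng of recombinant human Tau one-hour and four-hour digestions with 330 ng of active Caspase-6 at 37°C. Load around 20 µg per donor, plus uncut Tau and epitope-free brain, such as Tau-knockout mouse. Titrate Tau-C6g until cut Tau reacts and uncut Tau does not. A Tau-sized donor band missing from those negative controls supports a positive entry.

Your slides cannot support one. Tau-C6g stains paraffin mouse brain with no epitope present, and its staining of Alzheimer tissue can survive preadsorption with cleaved Tau. Secondary-only slides test neither problem.

I would also replace "negative" with "undetermined". This antibody can miss cleaved Tau of brain origin, and the blot is unproven for cleavage occurring in life. Validation is sparse, so check your own material by digesting a heat-cleared brain extract with Caspase-6. If Tau12 signal disappears, total Tau persists and Tau-C6g shows nothing, your assay is probably missing cleavage.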